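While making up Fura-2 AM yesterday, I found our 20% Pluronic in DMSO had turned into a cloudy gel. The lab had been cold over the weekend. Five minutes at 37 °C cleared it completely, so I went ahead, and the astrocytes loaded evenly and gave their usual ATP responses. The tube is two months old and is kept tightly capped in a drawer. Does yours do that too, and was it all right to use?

Yes, it was fine to use. It's normal for 20% Pluronic F-127 in DMSO to turn cloudy or set in a cool room. DMSO freezes at about 18 °C, and the concentrated polymer readily comes out of solution as it cools. Warming to 37 to 40 °C is the standard remedy and does it no harm. Even loading and the usual ATP responses are good evidence that it worked, so there's no reason to treat yesterday's data differently.

Two months is a reasonable age, and tightly capped in a drawer is the right way to store it. Keep it out of the fridge and freezer, where it will just set again. When it happens next, warm it until completely clear and mix before pipetting, so that you aren't drawing from a partly melted tube with an uneven concentration. Let it warm with the cap on, since DMSO takes up water and moisture hydrolyzes AM esters.

I'd only replace it if it stopped clearing with warmth or loading became patchy. During cold spells, put the tube in the heat block while your Fura-2 aliquot thaws, and pipette it slowly while it's still warm and less viscous.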